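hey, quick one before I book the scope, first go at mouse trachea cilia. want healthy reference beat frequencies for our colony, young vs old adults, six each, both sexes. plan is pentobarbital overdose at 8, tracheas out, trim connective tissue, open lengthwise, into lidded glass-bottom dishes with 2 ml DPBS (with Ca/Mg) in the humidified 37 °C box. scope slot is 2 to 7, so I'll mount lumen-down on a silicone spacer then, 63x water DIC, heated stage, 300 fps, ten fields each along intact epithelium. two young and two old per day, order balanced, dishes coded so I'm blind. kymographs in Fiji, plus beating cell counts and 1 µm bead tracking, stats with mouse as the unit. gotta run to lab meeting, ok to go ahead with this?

The part that catches my eye is the gap between 8 and 2. Your tracheas would sit for roughly six to eleven hours at 37 °C before imaging, in DPBS that normally contains no glucose, pyruvate or amino acids. Throughout that wait, the cilia keep spending ATP and the warm cells keep drawing down their reserves, while mucus and debris collect over the cut tissue. Calcium and magnesium help preserve junctions, but they supply no fuel. By the afternoon, beating may have slowed or stopped in patches, even where the epithelium looks intact.

That would affect frequency, beating cell counts and bead transport together, so agreement between them would be falsely reassuring. Balanced order spreads the delay across your groups, but it cannot restore healthy values, because even the first dish has waited about six hours. Old tissue might also tolerate starvation differently, creating an apparent age effect that was absent in the animals.

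The other risks look smaller. Pentobarbital can depress beating, but exposure is brief, shared by both groups and followed by washout into the bath. Lids and humidity limit evaporation, and DPBS holds its pH in air. The spacer keeps the cilia off the glass, and 300 fps comfortably resolves beating at roughly 10 to 25 Hz. A water objective can draw heat from the sample, but that is manageable within your heated stage setup, provided the bath itself reads 37 °C.

Book the scope, but make two changes, because I think the current schedule is quite likely to give you reference values from deteriorating tissue. First, stagger the dissections so that each trachea is imaged within about an hour of removal, after the same short warm equilibration, starting around 1:15. Second, dissect, hold and image in a nutrient medium that keeps its pH in air, such as HEPES-buffered DMEM/F-12. I can't say how large the slowdown would have been, but I am confident that it is worth avoiding for a healthy baseline.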